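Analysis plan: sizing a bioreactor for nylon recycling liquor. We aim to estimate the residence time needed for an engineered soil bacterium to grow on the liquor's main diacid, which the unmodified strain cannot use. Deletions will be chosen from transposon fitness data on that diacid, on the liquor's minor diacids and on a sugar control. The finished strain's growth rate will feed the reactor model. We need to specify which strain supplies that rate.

The fitness data will arise from competition among single-insertion mutants, most of which cannot grow on the main diacid. A poor grower can thus score enormously, and no score will enter the model as a growth rate.

We will first measure replicate growth of the top hit's in-frame deletion and the wild type. If growth is poor, sizing will wait, since a second deletion could change the answer greatly. In Ralstonia on glutarate, adding a weakly enriched repressor deletion that is ineffective alone turns scant growth into robust growth. Whether our strain behaves similarly must be measured.

The partner will be a regulator with a positive target score, strong enrichment on a minor diacid but not the control, and support from neighboring catabolic genes. We will compare lag, rate and final density for the double, both singles and wild type on every diacid in the liquor, because neutral pool scores can conceal growth costs. If the double also fails, we will retest clones from the enriched pool.

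The model will use the single deletion's measured rate if it grows adequately on all required substrates, and otherwise the double's, provided it passes the same test.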